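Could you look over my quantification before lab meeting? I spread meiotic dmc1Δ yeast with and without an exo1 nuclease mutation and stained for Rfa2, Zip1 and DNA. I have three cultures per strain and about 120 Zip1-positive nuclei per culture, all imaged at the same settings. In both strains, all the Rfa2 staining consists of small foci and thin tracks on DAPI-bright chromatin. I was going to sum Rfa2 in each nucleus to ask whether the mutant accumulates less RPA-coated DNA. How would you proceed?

Go ahead and sum it. Nuclear totals become misleading when spreads contain large RPA clumps in DAPI-poor regions, as often happens with reduced Red1, because those clumps form even without resection. You describe staining confined to chromosomal foci and tracks in both strains, so your totals already measure the material you care about and need no extra masking.

Code the files so that you are blind to genotype, and confirm that the pixels are unsaturated. Outline each Zip1-positive nucleus by the same rule, and measure background in a nearby empty area. Calculate summed Rfa2 intensity minus nuclear area times background per pixel. Take the median for each culture, then compare strains at matched times, treating the three cultures as your replicates. Show the individual nuclei behind the medians, and report the mutant-to-control ratio with its uncertainty.

A lower value would support less RPA-coated DNA per nucleus. That amount depends on both break number and tract length, so use a hotspot Southern blot and measure break levels if you want to claim shorter tracts specifically.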